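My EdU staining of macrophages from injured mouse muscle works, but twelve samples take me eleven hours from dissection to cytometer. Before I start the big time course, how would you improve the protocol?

I'd split the work over two days, stopping after fixation. On day one, digest, stain with a fixable viability dye and surface antibodies, and fix for 15 minutes in 4% formaldehyde. Wash and leave the cells in PBS with 1% BSA, dark at 4°C. Next morning, permeabilise, run the 30 minute click reaction and acquire.

Then cut the handling. Have one person dissect while another minces, hold the muscles in cold medium, and digest them together, typically for 45 to 60 minutes with shaking at 37°C. Stain in a 96-well V-bottom plate with master mixes and a multichannel pipette. If you use a density gradient, try replacing it with 70 and 40 µm filtration, provided the debris stays manageable.

Copper damages PE and its tandems, so add those antibodies after the click step, checking that they recognise fixed cells, or use a copper-protected kit. Make the click cocktail just before use and add it within 15 minutes.

Before committing, split two or three digests between the old and new schedules, include a mouse given no EdU, and compare macrophage recovery and percentage EdU+. If overnight storage weakens a marker, change its fluorophore or stain it on day two. During the time course, keep the EdU pulse and storage interval constant, staggering injections to match dissection order.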